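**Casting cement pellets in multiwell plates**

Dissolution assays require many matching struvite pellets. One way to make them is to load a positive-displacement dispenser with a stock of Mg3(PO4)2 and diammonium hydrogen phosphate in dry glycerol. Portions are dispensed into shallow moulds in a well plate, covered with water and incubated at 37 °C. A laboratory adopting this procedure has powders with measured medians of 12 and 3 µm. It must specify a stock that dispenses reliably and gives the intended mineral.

Base the stock on the 12 µm powder, replacing roughly one quarter with the finer grade only if dispensing or cohesion is poor. Mixed sizes probably pack more efficiently and leave more liquid for flow, whereas fines alone can demand more force. Use as little as works, comparing stocks at equal salt and glycerol contents.

Although the 3 µm grade looks more reactive, it can produce pellets with dittmarite and scarcely any struvite. Water must replace the glycerol, and tight pores beneath a rapidly set surface seem to favour the product needing less water. Small pellet size offers no assurance against this.

Before starting assays, analyse three-day and seven-day pellets by Rietveld refinement. Convert weight fractions to moles using 245.4 g/mol for struvite, 155.3 for dittmarite, 174.3 for newberyite and 262.9 for Mg3(PO4)2. With P as the sum of the first three and R as the last, the fraction of magnesium converted is P/(P + 3R), ignoring amorphous material. Similar conversions can conceal very different minerals. Few formulations have been examined, so verify each new stock.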